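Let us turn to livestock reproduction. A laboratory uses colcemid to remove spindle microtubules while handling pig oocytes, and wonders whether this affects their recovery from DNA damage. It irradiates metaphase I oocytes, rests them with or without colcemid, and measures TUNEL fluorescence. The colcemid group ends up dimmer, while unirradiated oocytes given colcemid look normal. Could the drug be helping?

Be careful here. In mouse oocytes, damage followed by recovery in nocodazole disorganises bivalents and lowers TUNEL while breaks persist, probably by obstructing labelling. Both insults are required, so healthy drug-only controls settle nothing, and neither does bright staining straight after irradiation. For pigs and colcemid, this is a possibility you must test. Compare bivalent shape between the irradiated, rested groups, and run comet assays, which need no labelling enzyme, alongside undamaged and freshly irradiated references. If shape is lost and tails remain, read the dimming as probable under-detection. Credit colcemid only if the comets also show less remaining damage.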